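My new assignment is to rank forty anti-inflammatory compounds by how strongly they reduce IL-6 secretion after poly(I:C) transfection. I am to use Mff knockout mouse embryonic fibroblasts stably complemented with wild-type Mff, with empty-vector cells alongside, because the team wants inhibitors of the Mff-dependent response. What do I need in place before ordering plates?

Most people would confirm the Mff band, glance at the mitochondria and start dosing. That won't tell me whether there is an Mff-dependent response to inhibit. A stable wild-type line of this kind can express the protein while heavy S146 phosphorylation blocks cytokine rescue, and fission can occur without rescue. I could end up ranking compounds against residual, Mff-independent IL-6.

So I need a pilot with the complemented line, empty-vector cells and wild-type fibroblasts. I'll transfect 1 µg/mL low-molecular-weight poly(I:C), measure IFN-β mRNA at 8 h against unstimulated wells, and check the supernatants for a usable IL-6 window. Clear recovery toward wild-type induction means I keep the line.

Otherwise I'll blot phosphorylated and total Mff and change the add-back. Stable S146A rescues and would be convenient, but it blunts suppression by oligomycin, so it might underrate compounds acting through energy stress. My fallback is therefore transient wild-type Mff, unselected, which restores the IFN-β response. The compounds stay in the freezer until one wild-type add-back passes the pilot.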